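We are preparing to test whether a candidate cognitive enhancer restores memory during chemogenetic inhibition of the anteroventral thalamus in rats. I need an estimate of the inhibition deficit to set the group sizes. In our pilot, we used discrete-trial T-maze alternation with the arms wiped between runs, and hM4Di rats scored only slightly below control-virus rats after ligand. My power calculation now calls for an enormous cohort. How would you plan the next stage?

First, measure the deficit again with an added, pretrained condition in which the maze turns unpredictably between sample and choice while the start stays fixed in the room. Your rats may be compensating with visible or tactile arm differences that survive wiping, so your calculation may rest on an underestimate.

1. Set up a rotatable, symmetrical cross maze among prominent landmarks. Turning a rigid T would displace the start.
2. Give about twelve standard sessions of eight trials, followed by at least four drug-free sessions with rotation.
3. For each sample, close north, release from south, and force the rat east or west for food.
4. On rotated trials, pick it up and turn the maze 90° or 180°, clockwise or counterclockwise. Balance angle, direction, and sample side, with no value occurring more than twice running. Using only 180° would teach a return to the same physical arm.
5. Close whichever arm now points north, open both goals, and bait only the room location opposite the sample. Release from south and score by room location.
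6. Aim for a delay near 10 seconds, with identical timing and handling on standard trials.
7. Run both virus groups under ligand and vehicle on both tasks, counterbalancing drug order and ideally task order.
8. Confirm comparable baseline accuracy and running times, and control performance well above 50% with rotation.
9. Estimate the virus-by-drug interaction for each task. Call the deficit rotation-specific only if the three-way interaction with task supports that, and assess null results with Bayes factors.

If a clear deficit appears, use that task for the enhancer and size the groups for the fraction you hope to reverse. Rely on your own estimate, because the evidence for rotation is narrow and its advantage over cleaning has not been tested directly. It may simply be harder, and it leaves directional cues available, so a rescue would not specifically demonstrate restored landmark use.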